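How many substances are in a single band? On blots of human brain, the answer can be several. Amyloid precursor protein loses so little mass when cut and secreted that the cut and uncut forms nearly coincide. An antibody recognising both makes the secreted form seem too plentiful.

Drug formulators face this with DNA packaged in fatty nanoparticles. In an electrophoresis method suited to mRNA, loose plasmid keeps pace with the particles, so none appears to be loose. Each measurement records how far something moves, which different things can share.

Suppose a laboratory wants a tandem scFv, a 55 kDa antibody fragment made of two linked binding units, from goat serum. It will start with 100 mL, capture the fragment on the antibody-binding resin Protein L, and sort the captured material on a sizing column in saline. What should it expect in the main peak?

Again movement is standing in for identity, and fellow travellers go uncounted. Any serum protein of about the fragment's size that survives capture would, like the uncut precursor, be scored as product. Purity would be overestimated.

Cattle give grounds for suspicion, though goats need their own test. Protein L is said to ignore bovine antibodies, yet from plasma it can yield whole IgG, albumin–product complexes and antibody kappa chains, at about 50 kDa, that follow the fragment through sizing.

The laboratory should assay for goat IgG and, if it is present, add Protein G before sizing. This resin grips IgG's Fc stem, which the fragment lacks, so the liquid passing through is kept. Each final fraction should then be silver-stained on gels, with and without breaking disulfide bonds. Paired kappa chains should fall to 25 kDa, showing which fractions to leave out.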